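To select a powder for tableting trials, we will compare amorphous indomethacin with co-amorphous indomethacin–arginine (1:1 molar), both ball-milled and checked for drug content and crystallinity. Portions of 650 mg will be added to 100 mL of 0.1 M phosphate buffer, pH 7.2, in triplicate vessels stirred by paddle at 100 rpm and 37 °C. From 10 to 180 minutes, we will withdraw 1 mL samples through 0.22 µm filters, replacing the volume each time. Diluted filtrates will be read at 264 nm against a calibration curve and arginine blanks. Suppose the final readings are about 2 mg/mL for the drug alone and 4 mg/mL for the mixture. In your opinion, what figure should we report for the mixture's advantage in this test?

Report about a twofold advantage in dissolved indomethacin at 180 minutes, with the mixture releasing roughly 90% of its drug.

Could a pH shift explain the gap? Indomethacin at 2 mg/mL contributes about 5.6 mM acid against 100 mM phosphate, lowering the pH by roughly 0.1 unit. In the mixture, arginine and drug approximately neutralise each other, so the pH barely moves. A difference that small changes indomethacin's solubility by roughly 30%, well short of a doubling, and this neutralisation is itself part of how the formulation works. The buffer is adequate for choosing between these powders, and 4 versus 2 mg/mL favours the co-amorphous one.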